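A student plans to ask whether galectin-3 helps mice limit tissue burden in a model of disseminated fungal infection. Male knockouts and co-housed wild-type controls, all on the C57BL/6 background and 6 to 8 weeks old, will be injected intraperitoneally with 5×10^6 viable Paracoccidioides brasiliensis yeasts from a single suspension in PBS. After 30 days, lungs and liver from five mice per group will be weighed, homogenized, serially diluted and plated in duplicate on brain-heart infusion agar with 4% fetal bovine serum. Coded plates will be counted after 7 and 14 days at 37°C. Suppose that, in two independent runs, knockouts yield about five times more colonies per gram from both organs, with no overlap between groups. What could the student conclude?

If this result turned out to be misleading despite clean controls, I would look first at the step between fungus in the organ and colonies on the plate. Paracoccidioides forms multibudded clusters and plates inefficiently, so colonies undercount living cells, and coding or duplicating plates cannot reveal that. A shared undercount cancels in the ratio, though. To create your result, yeasts from knockouts would have to disperse or grow about five times better, in both organs and both runs. Differences in granuloma structure could shift recovery somewhat, but so large a bias is unlikely with identical homogenization and medium, and the 14-day count allows for slower colonies.

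I would also consider the route. Intraperitoneal injection skips the airway and first exposes the yeasts to peritoneal macrophages, whose behaviour could depend on galectin-3. But both genotypes receive the same suspension by the same route, and misplaced injections would cause scattered outliers, not complete separation twice. If knockouts contain the fungus less well in the peritoneum, that is a real difference in host defence and part of your question about disseminated infection. The route limits how far you can generalize without making the difference an artefact.

Finally, colonies per gram could mislead if organ weights differed. Knockout organs would need to weigh about a fifth as much to explain the whole effect, which is implausible, and your recorded weights will show it directly.

The student can conclude that galectin-3 helps these male C57BL/6 mice limit viable P. brasiliensis burden in lung and liver 30 days after intraperitoneal infection, with its absence giving roughly fivefold higher counts. The experiment leaves open whether this reflects better killing, slower fungal growth or less spread, and whether the same holds after inhalation.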